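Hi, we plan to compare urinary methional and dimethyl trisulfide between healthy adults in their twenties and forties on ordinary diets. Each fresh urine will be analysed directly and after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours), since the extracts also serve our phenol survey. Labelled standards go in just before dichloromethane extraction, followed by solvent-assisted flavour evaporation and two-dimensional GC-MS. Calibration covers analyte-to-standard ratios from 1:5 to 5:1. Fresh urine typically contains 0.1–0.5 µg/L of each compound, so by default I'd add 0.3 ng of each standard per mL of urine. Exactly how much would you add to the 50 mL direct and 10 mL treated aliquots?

The default of 0.3 ng/mL gives 15 ng of each standard in 50 mL and 3 ng in 10 mL. With calibration from 1:5 to 5:1, either spike covers 0.06–1.5 µg/L. Fresh urine would give ratios of about 0.33–1.7, leaving room for ordinary variation in diet and hydration.

The treated spike, however, must match what is present after 15 hours at 37 °C. Neither compound has a group suited to ordinary glucuronidation or sulfation, so deconjugation alone should release little. But Helix pomatia preparations are usually crude digestive extracts with many side activities, and urine contains methionine at roughly milligrams per litre. Methionine can degrade to methional and to methanethiol, a precursor of dimethyl trisulfide. Converting just 0.1% of 2 mg/L methionine would add about 1.4 µg/L methional, enough to take a typical sample to or beyond the calibration limit.

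Evaporation or further reaction could instead lower the concentrations. Standards added afterwards correct for extraction and distillation losses, but not for any of these earlier changes. A net increase is plausible given the large precursor pool, although its size is a guess and may differ between the compounds. The fresh urine range therefore cannot fix the treated spike.

A small pilot can settle it. A few urines from each age group should be treated in duplicate and spiked with either 3 or 30 ng of each standard, together covering 0.06–15 µg/L. An enzyme-in-buffer blank run alongside would show how much comes from the preparation itself.

The direct 50 mL aliquots should receive 15 ng of each standard. For the treated 10 mL aliquots, 3 ng carries a real risk of off-scale ratios, so the amount should await the pilot: 10 ng of each standard for every 1 µg/L of that compound's median treated concentration.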